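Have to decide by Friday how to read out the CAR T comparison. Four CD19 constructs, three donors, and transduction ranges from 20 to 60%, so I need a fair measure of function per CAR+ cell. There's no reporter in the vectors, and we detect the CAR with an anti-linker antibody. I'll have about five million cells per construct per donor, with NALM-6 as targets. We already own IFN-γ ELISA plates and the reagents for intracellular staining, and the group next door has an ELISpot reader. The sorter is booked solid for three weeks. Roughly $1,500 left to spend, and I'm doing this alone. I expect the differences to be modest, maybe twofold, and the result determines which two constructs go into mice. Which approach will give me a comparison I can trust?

Use intracellular staining, which measures function per CAR+ cell without sorting.

1. Dilute every product to 20% CAR+ with donor-matched untransduced cells.
2. Culture 250,000 T cells with 100,000 NALM-6 in triplicate for six hours, adding brefeldin A after one. Include no-target and untransduced controls, and run each donor's constructs together.
3. Stain for viability, CD3, CD8, CAR, IFN-γ, TNF and IL-2. Engaged CAR internalizes, so pilot anti-linker staining after permeabilization. If CAR+ frequency still falls, divide background-subtracted cytokine-positive T cell frequency by the unstimulated CAR+ fraction.
4. Rank constructs within donors and pick the two that lead consistently.

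Break ties with your IFN-γ ELISA on parallel 24-hour cultures without brefeldin A. Skip ELISpot, which cannot identify CAR+ cells.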